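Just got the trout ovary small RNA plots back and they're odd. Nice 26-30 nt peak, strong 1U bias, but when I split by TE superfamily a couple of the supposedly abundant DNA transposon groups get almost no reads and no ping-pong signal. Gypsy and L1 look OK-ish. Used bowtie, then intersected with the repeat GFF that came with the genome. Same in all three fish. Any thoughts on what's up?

My first suspect is the annotation or counting, though the result could be real. The size peak and 1U bias suggest good libraries, and all three fish would share any pipeline problem.

1. The GFF may miss or mislabel those groups. Tc1/mariner is hugely abundant in salmonids but can appear as TcMar-Tc1, DTT or Unknown. Sum the annotated bases per group and check that labels and scaffold names survive your intersection. If coverage falls well below published values, rerun RepeatMasker with a salmonid library.

2. Multimappers may be getting discarded. Bowtie's -m option, or a later uniqueness filter, hits young, high-copy families hardest. Try -v 2 -M 1 --best --strata to place each such read at one random best hit, or report all best hits and weight them fractionally.

3. You may be counting one strand. Using bedtools intersect -s drops antisense reads, which removes both the ping-pong signal and most reads from antisense-biased families. Keep both orientations and split them afterwards.

4. Those elements may simply make few piRNAs. Genomic abundance largely records past activity, and old, silent families can be huge yet barely targeted. Zebrafish piRNAs also favour retrotransposons despite a genome rich in DNA transposons.

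The quickest test is to map the 24 to 32 nt reads directly to salmonid TE consensus sequences, allowing three mismatches. If the missing groups appear with a 10 nt overlap between opposing 5′ ends, the fault is in one of the first three. If they stay empty while Gypsy and L1 hold up, check their divergence and ovary expression, using public RNA-seq if necessary. Old, untranscribed copies would support reporting this as biology.

Don't count the missing ping-pong as separate evidence yet, since detecting it takes depth. Downsample Gypsy to the same read count and see whether its signal survives.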